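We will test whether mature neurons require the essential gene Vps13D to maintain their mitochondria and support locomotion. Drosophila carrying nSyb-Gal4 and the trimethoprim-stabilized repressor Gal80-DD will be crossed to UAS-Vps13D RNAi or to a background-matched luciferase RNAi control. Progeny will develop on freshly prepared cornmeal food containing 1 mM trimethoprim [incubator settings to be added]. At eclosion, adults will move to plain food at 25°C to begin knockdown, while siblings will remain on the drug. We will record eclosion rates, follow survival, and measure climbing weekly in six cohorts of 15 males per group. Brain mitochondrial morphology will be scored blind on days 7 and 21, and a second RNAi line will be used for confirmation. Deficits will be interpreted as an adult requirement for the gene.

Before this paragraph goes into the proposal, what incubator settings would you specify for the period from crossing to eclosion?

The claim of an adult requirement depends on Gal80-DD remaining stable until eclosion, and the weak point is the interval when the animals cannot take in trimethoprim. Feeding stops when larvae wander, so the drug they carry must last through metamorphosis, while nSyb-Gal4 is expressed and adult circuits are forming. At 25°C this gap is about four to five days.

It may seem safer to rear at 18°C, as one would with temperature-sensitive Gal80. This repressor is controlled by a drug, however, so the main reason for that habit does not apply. But what happens if the drug stabilizes too little Gal80 to contain a driver as strong as nSyb-Gal4? Any free Gal4 would produce hairpin in developing neurons, and the resulting damage could later pass for adult degeneration. Gal4-driven expression is generally weaker in the cold, so cooling adds a second restraint that does not depend on feeding. The pupal stage would last longer, but drug loss should slow too, and a slower experiment is a small price for reducing that risk.

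I would specify 18°C, about 60% relative humidity, and 12 hours each of light and dark, on trimethoprim food from crossing to eclosion. Allow about three weeks. All adults, including luciferase controls and siblings staying on the drug, should then move to 25°C so that every group shares the warming.

Some leak may remain, and normal eclosion would not exclude it. I would therefore score climbing and brain mitochondria on day 1, and interpret later deficits as an adult requirement only if the flies start out like their controls.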